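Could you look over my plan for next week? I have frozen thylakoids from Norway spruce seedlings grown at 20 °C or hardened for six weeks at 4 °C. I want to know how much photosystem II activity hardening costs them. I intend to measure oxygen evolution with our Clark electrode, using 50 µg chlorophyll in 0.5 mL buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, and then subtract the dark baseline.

Start each assay at zero oxygen. Spruce thylakoids consume oxygen in the light, and neither your acceptors nor a dark baseline will remove that error. In pine, the uptake strengthens with cold acclimation, so measuring in air could exaggerate your hardening effect.

1. Bubble nitrogen through the closed chamber of buffer and acceptors until the signal reaches zero.
2. Add thylakoids in darkness. They bring oxygen with them, so keep bubbling until zero returns, in about ten seconds.
3. Stop the gas, seal without bubbles, and promptly illuminate for 60 seconds.
4. Fit an early linear window, before evolved oxygen revives the uptake. Multiply the drift-corrected slope (nmol/mL/min) by 0.5 × 60 ÷ 50 to get µmol O₂/mg chlorophyll/hour. Report this and the 60-second yield as net values.

The evidence for purging is limited and comes from Scots pine, so run matched aliquots in air. Lower or reversed traces there indicate interference. Spruce thylakoids can also stick to the electrode membrane. If that spoils your readings, use membrane-inlet mass spectrometry with 10% H₂¹⁸O.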